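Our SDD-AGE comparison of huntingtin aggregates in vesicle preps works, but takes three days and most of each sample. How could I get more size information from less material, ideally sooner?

I'd try mini-format SDD-AGE first for long polymers. Pour a thin 1.5% agarose gel with 0.1% SDS and narrow wells, run it cold for about two hours, and vacuum blot. With sensitive chemiluminescence, you can finish by the next morning. Titrate a spare prep to find the minimum load, and include one reference lysate on every gel.

Preps that match by SDD-AGE can still differ in small oligomers. To compare those, cross-link 10 µL of unlysed vesicles in PBS (0.005% glutaraldehyde, 15 minutes, 37°C), quench with Tris, then run SDS-PAGE and blot. Titrate the glutaraldehyde for huntingtin, and include vesicles carrying only soluble protein, which can smear even when their lysate doesn't. Blue native PAGE (3 to 12%) is an alternative. Both preserve SDS-sensitive complexes too.

If your huntingtin is fluorescently tagged, image the gel directly and skip blotting. Fluorescence correlation spectroscopy on lysed vesicles also gives sizes from microlitres, although large aggregates skew it.

A filter trap is quick and economical, but reports only the amount retained, so keep it for screening.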